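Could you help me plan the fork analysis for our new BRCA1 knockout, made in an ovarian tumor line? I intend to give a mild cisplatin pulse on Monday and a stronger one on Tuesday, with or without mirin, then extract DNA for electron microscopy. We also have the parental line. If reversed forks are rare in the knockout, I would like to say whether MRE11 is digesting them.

A micrograph count tells you how many reversed forks are present, which depends on both formation and loss. In cisplatin pre-dosed BRCA1-null cells, mirin can raise that count while fibers show no digestion at all. Those cells likely reverse fewer forks to begin with. Mirin could either favor reversal over repriming or stop very short resection.

Your priority is to measure DNA loss directly. Keep the Monday and Tuesday schedule, pulse IdU just before Tuesday's dose, and add CldU with the cisplatin. Compare IdU lengths with and without mirin, using at least 150–200 two-color fibers apiece. In the images, tally single-stranded gaps on the daughter arms, excluding the branch point, and see whether mirin reduces them.

If tracts are full length without mirin, try counting reversal in the parental line, with and without mirin and with and without Monday's pulse. An increase from a low baseline supports a shift toward reversal. A high, steady count is inconclusive.

Write that MRE11 digests the forks only if mirin prevents tract shortening. Otherwise, describe a rescue as mirin-sensitive reversal.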